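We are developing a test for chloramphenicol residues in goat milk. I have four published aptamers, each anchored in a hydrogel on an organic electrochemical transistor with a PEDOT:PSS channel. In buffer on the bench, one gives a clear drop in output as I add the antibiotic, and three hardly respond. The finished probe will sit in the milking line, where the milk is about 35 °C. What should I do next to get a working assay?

Traces like yours arise when binding rearranges a layer of negatively charged DNA. The layer acts as a capacitor, C = εA/t, with permittivity ε, area A and thickness t, and its charge Q shifts the gate voltage by roughly Q/C. On your channel, compaction lowers the output and extension raises it. Chloramphenicol brings no charge of its own, so an aptamer that is already folded for binding can capture it invisibly.

Temperature alters that starting fold. Your responder could go quiet or reverse in warm milk, and the other three could start working. Zeroing the probe in the line would correct none of this, so choose among all four at 35 °C.

1. Titrate each aptamer at controlled temperatures of 21, 25, 30, 35 and 37 °C. Repeat in antibiotic-free milk across the range the line will reach.
2. Let the baseline settle every time, then add increasing doses about 15 minutes apart. Run triplicates and a nonbinding strand, and compare amplitudes within a device.
3. Fit the output change S against concentration c as S = Smax·c/(K + c). Let the plateau Smax be negative or positive. K is an apparent dissociation constant and may exceed the published value.
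4. Retain any reproducible, dose-dependent responder. Discard a candidate only if it is silent at every temperature you could operate at.
5. Pick one that responds clearly on both sides of 35 °C. Below saturation, calculate residues as c = K·S/(Smax − S), using the warm-milk parameters.

To check the mechanism, measure the gel by nonfaradaic impedance spectroscopy. Capacitance should move opposite to the output. Titration calorimetry at several temperatures will tell you whether a quiet candidate binds.

The evidence for reversal is narrow and concerns cortisol aptamers in buffered saline. Your own titrations must establish whether, and where, it happens in milk.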